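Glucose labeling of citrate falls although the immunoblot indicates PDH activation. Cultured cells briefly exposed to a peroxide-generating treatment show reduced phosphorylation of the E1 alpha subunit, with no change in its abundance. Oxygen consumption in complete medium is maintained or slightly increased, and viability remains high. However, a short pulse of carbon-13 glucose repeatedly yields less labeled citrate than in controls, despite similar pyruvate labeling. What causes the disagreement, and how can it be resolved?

Most likely, PDH is dephosphorylated but its flux is limited by oxidation. The blot reports only one layer of regulation. Peroxide can inhibit the PDH kinases, lowering E1 alpha phosphorylation, while reversibly oxidizing three cysteines on the E2 subunit, DLAT, which inhibits the complex anyway. Evidence for this override is mixed, so check it in your cells. Peroxide can also modify the lipoyl groups needed for catalysis.

Glutamine, or possibly fatty acids, can then sustain respiration, so test whether treatment lowers oxygen consumption when glutaminase is blocked with BPTES. If your generator is an oxidase or redox cycler, it also consumes oxygen itself, so check the rate after rotenone and antimycin.

The next possibility is that PDH flux really is maintained or increased, and citrate is misleading you. Aconitase is very sensitive to oxidants, and its inhibition can enlarge the citrate pool, lowering fractional labeling in a short pulse. Unlabeled acetyl-CoA from fat can also dilute the label. Less likely, GAPDH inhibition has reduced pyruvate supply, since similar enrichment doesn't guarantee similar concentration.

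Start with your existing data, comparing total citrate, the amount of M+2 citrate and the pyruvate pool. A larger citrate pool with a preserved amount of M+2 points to dilution, and an aconitase assay would test the cause. A smaller pyruvate pool suggests limited supply, which labeled pyruvate should bypass. Wash out the treatment first, because pyruvate scavenges peroxide.

The most useful new experiment is a PDH assay on mitochondrial lysate. Prepare it with fluoride and dichloroacetate, and assay with and without DTT, since reducing agents can erase reversible inhibition. In parallel, lyse cells with N-ethylmaleimide, reduce with DTT and label with PEG-maleimide, removing excess reagent between steps. Blot for DLAT beside a control without DTT. A larger shifted fraction after treatment indicates oxidation. A catalase cotreatment will confirm that peroxide is responsible.

You can also measure ADP-stimulated respiration in permeabilized cells, comparing 5 mM pyruvate with 10 mM glutamate, each with 1 to 2 mM malate. Include palmitoylcarnitine plus malate, which bypasses PDH but still feeds citrate synthase. A selective loss with pyruvate implicates PDH or pyruvate transport, and the lysate assay separates them.

If those results are normal, collect a labeling time course at about 2, 5, 15 and 30 minutes, with pool sizes and acetylcarnitine labeling as a proxy for acetyl-CoA. Until then, describe the blot as reduced phosphorylation rather than activation.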